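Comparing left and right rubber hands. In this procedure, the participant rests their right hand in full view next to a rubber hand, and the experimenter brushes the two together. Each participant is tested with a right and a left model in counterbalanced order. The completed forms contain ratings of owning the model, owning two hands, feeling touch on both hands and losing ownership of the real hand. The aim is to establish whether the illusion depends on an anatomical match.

1. Keep the four kinds of rating as four scores. A wrong-sided model can lower ownership while leaving duplicated touch high, so averaging them dilutes the effect and can cost about half your power. This step matters most.
2. Name rubber-hand ownership as the primary outcome beforehand. Include an item that mentions neither side, because "two right hands" invites a literal refusal when the model is a left.
3. Run a paired t-test on ownership between the models, because each participant is their own control. Report dz = t/√n, where n counts participants.
4. Report duplicated touch as secondary, and keep sessions in which it stays high. That response is expected and does not indicate a faulty control.
5. Before claiming a dissociation, subtract each person's touch difference from their ownership difference and test the result against zero. One significant and one nonsignificant test cannot establish it.
6. Use an equivalence test with preset bounds before calling touch unchanged. Support for its stability is limited, and a small drop remains possible.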